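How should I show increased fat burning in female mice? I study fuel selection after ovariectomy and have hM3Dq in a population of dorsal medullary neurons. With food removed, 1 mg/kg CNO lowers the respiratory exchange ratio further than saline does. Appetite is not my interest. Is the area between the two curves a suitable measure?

Titrate CNO down to about 0.03 mg/kg while monitoring body temperature and energy expenditure, and quantify fuel use at a dose that lowers neither. Your present dose may activate the neurons strongly enough to bring on a torpor-like state. Fat then supplies a larger share of a shrinking energy budget, so the ratio can fall without any extra fat being burned. Removing food does not protect you from that.

Compare saline with 0.03, 0.1, 0.3 and 1 mg/kg, withdrawing food an hour before each daytime injection. Read temperature before dosing and at 2 and 24 hours, and inspect hourly expenditure for transient drops. Choose the smallest dose that takes the ratio below the saline plateau while sparing both measures. At that dose, calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2), with gas exchange in ml/h.

The evidence for 0.03 mg/kg is narrow and comes from males, so let your own dose series decide. If the ratio only falls when the females cool or expend less, report those changes as one combined response.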